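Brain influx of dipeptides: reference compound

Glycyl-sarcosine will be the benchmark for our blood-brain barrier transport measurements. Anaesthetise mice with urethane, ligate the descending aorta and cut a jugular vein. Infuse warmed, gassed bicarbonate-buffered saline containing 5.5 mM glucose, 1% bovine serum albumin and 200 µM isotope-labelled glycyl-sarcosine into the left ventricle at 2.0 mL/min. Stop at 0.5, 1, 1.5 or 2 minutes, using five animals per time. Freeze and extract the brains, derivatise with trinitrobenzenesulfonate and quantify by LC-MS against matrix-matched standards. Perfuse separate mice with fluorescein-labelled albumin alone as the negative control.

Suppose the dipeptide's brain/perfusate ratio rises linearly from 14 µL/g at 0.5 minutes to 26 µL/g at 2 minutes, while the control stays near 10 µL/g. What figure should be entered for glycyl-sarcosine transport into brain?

The brain/perfusate ratio includes both peptide still in the vessels and peptide taken up by the tissue. The vascular part is roughly constant, so influx is obtained from the slope. The ratio rises by 12 µL/g over 1.5 minutes, giving 8 µL/g/min. Extrapolating to time zero gives 10 µL/g, which matches the albumin space and is a reasonable vascular volume for mouse brain. Subtracting that space leaves 4 µL/g at 0.5 minutes and 16 µL/g at 2 minutes, both corresponding to the same rate. The linearity indicates little backflux over this interval.

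The albumin mice never receive the dipeptide, so could glycyl-sarcosine be opening the barrier and leaking in unnoticed? It would have to act osmotically, damage membranes or loosen tight junctions within seconds. At 200 µM it adds about 0.2 mOsm/L to a perfusate of roughly 300 mOsm/L, whereas osmotic opening takes an excess of hundreds of mOsm/L or more. It is a small, hydrophilic zwitterion with no detergent character, and it is routinely used at millimolar concentrations as a transport substrate on cell monolayers. There is no credible reason to expect it to disrupt the barrier at this dose in two minutes. The pump rate, buffer and anaesthetic are shared with the control mice, whose steady albumin space argues against gross damage from the procedure itself.

Multiplying the influx constant by the perfusate concentration, 0.2 nmol/µL, converts it to a flux of 1.6 nmol/g/min. The concentration should accompany the entry, because any carrier-mediated component may be saturable.

**Enter an influx constant of 8 µL/g/min for glycyl-sarcosine at 200 µM, equivalent to 1.6 nmol per gram of brain per minute.**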